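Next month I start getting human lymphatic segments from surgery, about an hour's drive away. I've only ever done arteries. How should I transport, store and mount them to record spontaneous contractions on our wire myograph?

Have the tissue put straight into cold physiological saline in theatre, with its surrounding fat, and carry it on wet ice without freezing. HEPES-buffered saline at pH 7.4 travels well because it needs no gassing. Ask for sharp excision without diathermy, ideally before dye injection. Mount the same day if possible. Overnight storage at 4°C often works, but validate it against fresh segments.

Dissect in cold saline, handling only the fat, and cut 2 mm rings between valves. Use 40 µm wires, or 25 µm for the smallest vessels, and avoid scraping the lumen. Mount several rings, since some will never beat.

The main change from arteries is much less stretch, so replace your 100 mmHg normalisation target. About 20 mmHg equivalent (2.7 kPa) is a reasonable start for thoracic duct and mesenteric collectors, but check it with length-tension curves on early samples. Warm gradually to 37°C in Krebs gassed with 5% CO2, and allow at least an hour after stretching. Use prewarmed washes and a sensitive force range.

If a ring stays quiet, adjust the stretch slightly, then try 10 to 100 nM noradrenaline, recording that activity as evoked. Finish with high potassium to distinguish quiet rings from dead ones. Before the first collection, have ethics approval and human tissue handling arrangements in place, and practise on pig lymphatics if available.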